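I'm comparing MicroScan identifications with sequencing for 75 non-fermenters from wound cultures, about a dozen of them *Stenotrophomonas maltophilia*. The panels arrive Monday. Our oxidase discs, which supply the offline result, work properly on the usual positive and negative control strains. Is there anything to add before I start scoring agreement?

Yes, challenge those discs with known *S. maltophilia*, preferably at least ten outside your comparison. A product can pass routine controls yet call this species positive, which alone can make MicroScan report a different non-fermenter. Evidence is scant, so look for yourself.

Run another maker's product alongside, including the usual controls. Decide beforehand that disagreements go to the one that passes controls and reads *S. maltophilia* negative. Cross-check suspect positives with the alternative product, leaving doubly confirmed ones positive. Where the entry changes, recompute the biotype from the existing wells, and report agreement before and after.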